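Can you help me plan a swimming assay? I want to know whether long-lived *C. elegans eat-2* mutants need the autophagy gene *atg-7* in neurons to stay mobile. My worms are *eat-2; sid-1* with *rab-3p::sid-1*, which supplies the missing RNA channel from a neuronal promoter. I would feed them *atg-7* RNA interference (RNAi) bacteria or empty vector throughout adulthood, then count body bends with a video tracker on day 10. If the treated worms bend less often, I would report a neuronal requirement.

A swimming score arises from the whole animal, so it reflects knockdown in every tissue that responds. In *eat-2; sid-1* worms, *rab-3p::sid-1* makes the intestine respond to RNAi too. Intestinal knockdown of autophagy genes alone shortens *eat-2* lifespan by roughly 10–20%, and your tracker cannot tell whether a slow worm has failing neurons or a failing gut.

1. Gather your strain, its parent without the transgene, and a strain with normal RNAi.
2. From hatching, feed each one RNAi against the intestinal gene *elt-2*, alongside empty vector, and compare growth. Include *bli-3* RNAi for skin and *unc-112* RNAi for muscle.
3. If the normal strain fails to respond, fix the RNAi and repeat. If the parent responds, replace the background. If your strain responds to *elt-2* and the parent does not, knockdown reaches even the young gut, so change strains or give up the neuron-only claim.
4. If only the normal strain responds, look for weak or late leakage, since the age at which it starts is unsettled. First try silencing a fluorescent gut reporter, measured on day 10 in your strain and the parent, with autofluorescence controls of the same age. Extra silencing in your strain means leakage. The parent itself silences gut green fluorescent protein, so equal readings count only if enough signal remains to reveal a further drop.
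5. Confirm that *atg-7* RNAi leaves the parent's swimming unchanged.
6. Repeat the assay in an intestinal RNAi strain, such as an *eat-2; rde-1* mutant rescued with *nhx-2p::rde-1*. Similar slowing means the gut could explain your result. Normal swimming despite verified knockdown argues against the gut alone.

Start the growth plates before booking the tracker. Until the gut is excluded, describe any slowing as a need for *atg-7* in neurons, intestine or both.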